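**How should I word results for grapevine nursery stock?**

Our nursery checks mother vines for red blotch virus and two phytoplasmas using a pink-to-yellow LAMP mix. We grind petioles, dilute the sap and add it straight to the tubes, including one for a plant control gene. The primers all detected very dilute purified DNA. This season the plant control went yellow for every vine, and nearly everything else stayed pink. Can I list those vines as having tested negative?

For now, list them as "no colour change, awaiting confirmation". Pink tells you that the pH stayed high, which can happen even when some target has been copied. Sap can slow a reaction or buffer the acid it produces. An abundant plant gene may overcome that while one pathogen assay does not, and purified DNA would give you no warning.

Grind petioles from vines known to be clean, and make replicated tenfold dilutions of each pathogen's positive material in that sap. Process these like any sample and score the colours. Then have a separate lab run the finished tubes on a gel and test matching samples by qPCR. Ladder bands from pink tubes mean that the colour is hiding amplification. If qPCR alone finds the target, the LAMP reaction is probably the weaker step.

Decide separately for each pathogen. Where colour keeps up with qPCR, you can report pink as not detected. Where it does not, have the pink vines retested before taking cuttings. All three assays may prove fine, but only testing in sap will show that.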